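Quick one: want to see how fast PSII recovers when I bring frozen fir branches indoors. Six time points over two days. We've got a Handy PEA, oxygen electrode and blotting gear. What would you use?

I'd use the Handy PEA and follow Fv/Fm. It takes seconds and lets you follow the same shoots throughout, whereas recovery would carry on while you isolated thylakoids for the electrode.

Take one branch from each of five or six trees and transport them cold and dark. Measure time zero while they're still cold, then at about 1, 3, 8, 24 and 48 hours, since the early change can be fast. Recut the stems under water once thawed and hold them at 20 °C in dim light, around 50 µmol photons/m²/s, which supports repair.

Dark-adapt for 20 to 30 minutes, keeping the time constant, and give a one-second pulse at 3,000 to 3,500 µmol photons/m²/s. Average three clips per branch, using needles of the same age and exposure. Taping needles side by side outside the measuring window helps fill the aperture. Keep the gain fixed and save Fo and Fm too. Full recovery is about 0.80 to 0.83, though strongly downregulated needles may need longer than two days, so keep the branches.

Blotting is worthwhile if you also want to know whether recovery involves rebuilding PSII, so freeze a few needles in liquid nitrogen at each point for a possible D1 blot. I'd add the electrode only if you need evidence of water splitting itself, and then just at the start and end. In that case, compare assays in air with ones purged with nitrogen before and just after adding the sample. Cold-acclimated pine thylakoids consume oxygen in the light, masking evolution, and fir may too.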